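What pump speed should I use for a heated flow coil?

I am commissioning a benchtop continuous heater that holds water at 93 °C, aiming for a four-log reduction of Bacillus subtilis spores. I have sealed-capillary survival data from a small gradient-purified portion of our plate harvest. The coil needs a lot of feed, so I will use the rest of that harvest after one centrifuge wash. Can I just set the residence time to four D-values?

Get kill times for the actual feed before choosing a speed. A coil delivers wet heat just as a capillary does, and once-washed spores generally tolerate it longer than gradient-purified ones, most noticeably when they come from plates. Sharing a harvest, or even core water and germination properties, does not make them interchangeable. You could end up blaming the coil for survivors caused by the preparation.

Fill capillaries with the once-washed feed at its working concentration, heat them at 93 °C and count survivors at several times. Read the four-log time off the curve, using four D-values only if the log plot stays straight. Repeat with an independent harvest and take the longer time, adding a batch margin.

Then use flow rate = holding volume / mean residence time, counting only tubing that is fully at temperature. The fastest fluid must receive the whole hold, and in laminar flow it can travel at about twice the mean speed.

The purity effect has mainly been seen in dense aqueous suspensions, so its size in your feed is uncertain. Verify with inlet and outlet counts, and recheck if the washing changes.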